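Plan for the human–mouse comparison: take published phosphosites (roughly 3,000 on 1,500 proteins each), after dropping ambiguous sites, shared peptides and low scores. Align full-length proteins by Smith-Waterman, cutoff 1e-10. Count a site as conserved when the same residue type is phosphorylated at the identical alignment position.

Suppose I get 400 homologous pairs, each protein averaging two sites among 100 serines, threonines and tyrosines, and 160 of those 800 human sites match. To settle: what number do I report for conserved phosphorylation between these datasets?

The denominator should be the 800 human sites on proteins with a homologue in the mouse set, since the others had no opportunity to match. That gives 160/800, or 20%.

With this many comparisons, could sites simply be lining up by chance? Each mouse protein has about two phosphosites among 100 candidate residues. Even if every human site aligns with a residue of the same type, the chance that this residue is a listed mouse site is about 2%. That predicts roughly 16 matches among 800, against the 160 observed. Comparing more sites raises the number of chance matches but leaves that rate unchanged.

Phosphosites do favour serines and disordered regions, so the effective pool is smaller than 100. Shrinking it to 30 still gives only about 50 matches. To explain all 160, both species' sites would have to be confined to the same ten or so residues per protein, far tighter than those general preferences imply. Coincidence does not account for the overlap.

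The figure describes sites detected in both datasets. Since each screen samples only part of the phosphoproteome, an unmatched site may still be phosphorylated in the other species.

I will report that 20% of human phosphosites in the 400 homologous pairs (160 of 800) are conserved in the mouse dataset, roughly ten times the simple chance expectation.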